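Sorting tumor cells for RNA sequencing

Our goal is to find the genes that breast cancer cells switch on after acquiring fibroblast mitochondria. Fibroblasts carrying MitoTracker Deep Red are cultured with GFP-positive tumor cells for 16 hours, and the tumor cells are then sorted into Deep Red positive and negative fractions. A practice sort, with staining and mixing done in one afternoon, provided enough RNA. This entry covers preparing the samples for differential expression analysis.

The gene list is only meaningful if the positive fraction really received mitochondria. Fibroblasts mixed on the day of staining keep shedding dye, which tumor cells take into their own mitochondria. The sort may then separate cells by dye uptake. Prevent this by giving the fibroblasts a day in dye-free medium first.

1. On the day before mixing, label an attached T75 culture for 20 minutes at 37°C with 100 nM Deep Red in 10 mL complete medium.
2. Rinse well with PBS and give five 10 mL washes with growth medium. These mainly clear dye outside the cells.
3. **Add 12 mL dye-free medium and incubate for 24 hours, with overnight as the minimum.** Excess internal dye leaves slowly, so an hour is no substitute. Match the timing across replicates.
4. Pour off the medium, rinse with PBS, trypsinize, neutralize and centrifuge. Wash the pellet twice with 10 mL medium to avoid carrying over shed dye.
5. Count the fibroblasts and combine them with an equal number of tumor cells.
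6. For each sort, keep some labeled fibroblasts above tumor cells in a 0.4 µm insert for all 16 hours. Background equals the percentage of positive tumor cells there minus the percentage with unstained fibroblasts. Testing the last wash would miss later release.
7. Before paying for libraries, run that control after rests of 1, 6, 16 and 24 hours. The one-day recommendation rests on microscopy of a few cell types, and a sorter may see fainter staining. Choose a rest giving near-zero background, no median fluorescence shift and donors that are still bright.
8. Image sorted positives by confocal microscopy. Discrete, moving labeled organelles support transfer, whereas an evenly stained network suggests free dye.
9. Verify important hits using fibroblasts expressing a red mitochondrially targeted protein, because resting cannot rule out dye passing through contacts.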